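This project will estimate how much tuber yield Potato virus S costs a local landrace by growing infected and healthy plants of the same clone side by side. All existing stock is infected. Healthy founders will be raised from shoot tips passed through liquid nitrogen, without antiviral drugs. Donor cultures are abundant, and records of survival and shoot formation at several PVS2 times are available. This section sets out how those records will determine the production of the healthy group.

Such records arise because PVS2 protects cells from ice but injures them as exposure lengthens. Peak regrowth probably marks good protection of infected cells too, so selecting it could leave us with no healthy group. Brief or moderately extended exposures are also unlikely to supply one.

We will therefore select the time, far past the peak, at which roughly 3–5% of frozen tips form organized shoots. Survival alone will not count. To locate that time, we will add 120, 135 and 150 minutes at 22°C, always followed by freezing, since the solution alone does not clear the virus.

The batch will exceed ln(0.05)/ln(1−y) tips, the number giving a 95% chance of at least one founder, where y is the regrowth fraction multiplied by the clean fraction. A cautious assumption of y = 0.01 requires about 300.

Because the target rests on little evidence, founders must test negative by RT-qPCR at three months and again after three greenhouse months. Only then will they be multiplied for the yield comparison.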